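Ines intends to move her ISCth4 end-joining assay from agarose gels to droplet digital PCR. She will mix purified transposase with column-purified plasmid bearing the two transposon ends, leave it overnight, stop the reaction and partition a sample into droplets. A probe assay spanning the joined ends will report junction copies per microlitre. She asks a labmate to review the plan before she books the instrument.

Ines should cut the plasmid once before it meets the transposase, at a site outside the ends, their flanks and the amplicon. In vitro, this enzyme gives detectable junctions on linear donor and none on its supercoiled counterpart. Droplets change how products are counted, but they don't improve the reaction, and digesting just before partitioning comes too late.

She can start with 500 ng of linear donor and 500 nM enzyme in 100 μl with 5 mM magnesium acetate, for 18 hours at 37°C. She needs two separate negatives on linear DNA: a single-end donor with active enzyme, and the complete donor with inactive enzyme. Before trusting counts, she should run ordinary outward-primed PCR, clone the expected band and sequence roughly two dozen colonies, checking spacers against the flanks.

Is success guaranteed? No. The benefit is established for one donor cut at one site, and joining remains inefficient. Her instrument might also pick up rare joining on supercoiled DNA. Still, linear donor is the form known to work, so she should build the assay around it.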